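Misting an agar plate with oil is meant to rank bacterial colonies by surfactant activity, using the halo around each. But a colony with a modest halo can yield the most active extract, probably because its surfactant dissolves poorly and stays close by. In general, a readout that rewards two things cannot be trusted to rank just one.

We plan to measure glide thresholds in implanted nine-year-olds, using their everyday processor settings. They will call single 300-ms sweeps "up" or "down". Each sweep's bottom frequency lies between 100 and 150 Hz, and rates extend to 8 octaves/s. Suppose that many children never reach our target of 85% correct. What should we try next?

Making these stimuli stronger also alters another of their qualities, and a score sensitive to both can misrepresent ability.

| Role | Colonies | Children |
|---|---|---|
| Readout | Halo width | "Up" answers |
| Target | Activity | Rising pitch |
| Intruder | Mobility | Overall height |

Listeners tend to label high sounds "up", and roving leaves that habit intact. Steep falls start highest, so merely steepening the sweeps could add errors and make capable children look untestable.

Change to odd-one-out, which largely removes height from the decision. Follow a reference with its copy and its reversal, randomly ordered and covering identical frequencies. Give practice at 11 octaves/s until 16 of 20 answers are right, and expect thresholds scattered widely around 2.5. Children may still level off early, so loosen the lapse limit and replace the 85% target with d′ = 0.77.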